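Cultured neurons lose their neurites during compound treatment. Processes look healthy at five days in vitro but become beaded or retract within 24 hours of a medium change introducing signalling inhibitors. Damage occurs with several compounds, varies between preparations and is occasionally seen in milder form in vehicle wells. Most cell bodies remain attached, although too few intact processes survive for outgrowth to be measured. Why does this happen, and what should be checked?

The medium change itself is the likeliest cause, given the damage in vehicle wells. It removes conditioned trophic support and exposes neurites to shear, drying and pH shifts, which inhibitors then aggravate. Check these in order.

1. Avoid a full exchange. Dilute compounds to 10 times the final concentration in warm conditioned medium and add gently, never uncovering the cells.
2. Calculate the final DMSO and match it across wells at 0.1% or less.
3. Titrate each inhibitor down over a hundredfold range, since off-target effects or blocking survival pathways such as PI3K can cause degeneration.
4. Check the medium and cultures. Use fresh B-27, omit glutamate, keep plating density and coating consistent, and avoid edge wells, where evaporation raises osmolality.

To separate these, compare untouched wells, a medium change alone, vehicle spiked in, and inhibitor delivered each way, all in one preparation. Photograph the same fields at 0, 2, 6 and 24 hours. Damage after the change alone implicates handling or fresh medium, whereas damage from spiked vehicle implicates solvent.

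If only the inhibitors still cause beading, shorten exposure to 6 to 8 hours, or treat at one to two days in vitro, when new outgrowth is easier to measure. Score beading separately from length so that degeneration isn't mistaken for slower growth.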